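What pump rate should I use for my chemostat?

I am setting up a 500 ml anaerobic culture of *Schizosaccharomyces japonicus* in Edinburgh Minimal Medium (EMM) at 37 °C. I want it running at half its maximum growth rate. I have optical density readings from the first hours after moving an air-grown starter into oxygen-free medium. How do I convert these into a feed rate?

A feed based on those readings could wash out your culture, because lipids made in air support temporary growth. This yeast can approach aerobic rates in anaerobic EMM at 37 °C without added sterols, but laboratories' results conflict for unknown reasons.

First pilot EMM in your setup, following an anaerobic EMM preculture. If it fails while aerobic EMM and anaerobic yeast extract with supplements (YES) work, repeat in YES or buffered, supplemented yeast nitrogen base. Fit the exponential slope μ of ln(optical density) against hours, then feed 500 × μ/2 ml per hour.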